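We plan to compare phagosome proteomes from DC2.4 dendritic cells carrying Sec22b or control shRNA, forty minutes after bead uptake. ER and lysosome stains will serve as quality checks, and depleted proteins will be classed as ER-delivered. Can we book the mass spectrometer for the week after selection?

That classification allows your perturbation only one consequence. Shared machinery can give it several, all charged to the same cause. Truncating a binding site for the protein 14-3-3, for instance, also reduces the phosphorylation needed for binding, exaggerating the apparent affinity loss. Your list could likewise include proteins lost through another route.

Leave time for imaging first. In primary mouse dendritic cells, Sec22b shRNA can almost empty the cell of IRAP/syntaxin 6 storage endosomes while passing your checks. IRAP deficiency alone speeds phagosome maturation and lowers cross-presentation, so your samples might also differ in maturity. To test DC2.4, plot both markers against each cell's residual Sec22b. If they fall, add an earlier harvest and ideally IRAP-knockout samples before booking, and don't class proteins by depletion alone.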